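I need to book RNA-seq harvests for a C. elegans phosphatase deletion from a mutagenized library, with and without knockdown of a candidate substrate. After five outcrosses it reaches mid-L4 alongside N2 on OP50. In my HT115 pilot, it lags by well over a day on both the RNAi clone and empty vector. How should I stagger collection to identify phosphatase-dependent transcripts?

Hold the booking until you know that the lag belongs to the phosphatase. Staggering matches stages, but it cannot remove expression changes caused by a second mutation. RB2355, for example, carries a background copper-importer defect that barely shows on OP50 yet makes development take about twice as long on HT115 alone. Five outcrosses would retain a mutation 5 cM away roughly three times in four.

Obtain an independent null, preferably made by CRISPR in your N2, and establish several outcrossed homozygous lines of your deletion. Time all of them and N2 to mid-L4 on both foods, using three replicates of over 50 animals and allowing at least five days. Start with bleached eggs and pure empty-vector lawns, since even 1% OP50 can make an affected line look acceptable.

Sequence a line that matches the independent null, and take your harvest times from that line. If both alleles lag and a phosphatase transgene rescues them, stagger as planned. Compare each knockdown with its own genotype on empty vector, and verify key transcripts in the second allele.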